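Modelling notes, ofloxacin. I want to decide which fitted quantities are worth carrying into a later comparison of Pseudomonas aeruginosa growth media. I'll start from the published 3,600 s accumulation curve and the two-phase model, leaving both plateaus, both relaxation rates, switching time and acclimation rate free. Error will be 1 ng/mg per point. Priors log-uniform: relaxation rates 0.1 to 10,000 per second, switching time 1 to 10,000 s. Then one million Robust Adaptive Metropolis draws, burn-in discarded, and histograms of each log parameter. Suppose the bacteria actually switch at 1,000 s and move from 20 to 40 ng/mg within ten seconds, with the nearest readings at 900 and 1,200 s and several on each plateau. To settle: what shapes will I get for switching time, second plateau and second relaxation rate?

Let's draw what the fit sees: readings near 20 ng/mg through 900 s, a gap, and readings near 40 from 1,200 s onwards. Any curve that completes its rise within that gap fits about equally well.

Could the prior exclude the real rate? Its floor of 0.1 per second means a time constant of ten seconds, which would be troublesome for a rise lasting minutes. Our rise finishes within ten seconds, implying roughly 0.3 per second or faster, so the prior covers it. Even at the floor, the 20 ng/mg difference shrinks to our 1 ng/mg error in about 30 s. Every allowed rate therefore fits, with the slowest losing only about a tenth of the available switching window.

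Could trade-offs with acclimation blur the other quantities? Slower acclimation can favour an earlier switch and soften the window's edges, but the transition still has to fit between the two readings. Several level readings afterwards fix the second plateau almost independently of how it was reached.

For switching time, we should get a roughly flat-topped block from 900 to 1,200 s, or 2.95 to 3.08 in log₁₀ units, with rounded edges and no special peak at 1,000 s. It will look like a narrow spike against the full prior range. The second plateau should give a narrow, nearly Gaussian peak at 40 ng/mg, or 1.60 in log₁₀ units, with a standard deviation of roughly 0.5 ng/mg for four readings. The second relaxation rate should be nearly flat across all five decades, with at most a slight dip near 0.1 per second. We can carry the plateau forward as an estimate and the switching time as an interval, but should leave out the rate, whose histogram essentially returns our prior.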